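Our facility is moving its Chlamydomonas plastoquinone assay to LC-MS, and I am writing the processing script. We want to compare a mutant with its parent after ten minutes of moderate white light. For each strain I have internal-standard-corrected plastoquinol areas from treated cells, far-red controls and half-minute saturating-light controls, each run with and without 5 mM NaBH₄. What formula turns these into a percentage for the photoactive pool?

Have the script output F = area without NaBH₄ / area with NaBH₄ as its primary result. This is the reduced fraction of all extracted plastoquinone. Print each strain's reference fractions and the light spectrum, intensity and duration beside it.

The conventional formula is 100 × (F − F_ox)/(F_red − F_ox), where F_ox comes from far-red light and F_red from saturating light. Make that a secondary index, and write no rule that clips or rejects values above 100%.

Changing detectors leaves the biology unchanged. Half a minute of intense light captures the readily available pool, while minutes of moderate light can reduce considerably more, probably by exchange with stores. This holds even for a reference verified with DBMIB. A higher mutant score could therefore reflect greater access to stored plastoquinone, and scores below 100% may be affected too.

Calibrate each strain separately and propagate its reference errors. Evidence for exchange is indirect, so flag overshoots for a follow-up time series of F and total plastoquinone per cell.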